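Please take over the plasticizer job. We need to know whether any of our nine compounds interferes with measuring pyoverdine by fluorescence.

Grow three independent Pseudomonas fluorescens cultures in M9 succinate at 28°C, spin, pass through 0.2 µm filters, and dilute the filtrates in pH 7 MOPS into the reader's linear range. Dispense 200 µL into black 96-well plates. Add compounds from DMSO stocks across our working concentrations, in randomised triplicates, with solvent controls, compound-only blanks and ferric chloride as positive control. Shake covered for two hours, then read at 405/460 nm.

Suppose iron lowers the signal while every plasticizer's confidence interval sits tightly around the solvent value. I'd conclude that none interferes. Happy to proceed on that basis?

The reader will count anything that absorbs at 405 nm and emits at 460 nm, so I first want to know that the signal is really pyoverdine. M9 succinate has little background fluorescence, filtration removes scattering cells, and substantial quenching by iron would indicate that pyoverdine dominates what remains. Working in the linear range means detector saturation should not conceal a change.

Could a plasticizer interfere and still give a flat result? Its own fluorescence might offset quenching, but the compound-only blanks would expose that, and cancellation across a concentration series is unlikely. Absorption of the exciting or emitted light would appear as a fall against the solvent control. Pyoverdine also responds to pH and solvent, which the MOPS and DMSO controls cover. If contaminating iron had already quenched it, ferric chloride would have little left to lower.

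I also wonder whether hydrophobic plasticizers would form droplets or stick to the plate, leaving less dissolved than was added. That would weaken a claim that they cannot interact with pyoverdine. Here, though, the question is whether adding your working concentrations disturbs the measurement, and limited solubility is part of those conditions. Any important scattering from droplets should show in the blanks or spiked filtrates. Two hours is ample for optical effects and ordinary binding, and the cover limits evaporation. The compounds might alter how much pyoverdine living cells make, but that is a separate biological question, properly excluded by using filtrate.

I am happy to proceed as planned. If iron lowers the signal and every interval sits tightly around the solvent value, I would be fairly confident that the risk of meaningful interference is low for all nine compounds at these concentrations and under these assay conditions.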